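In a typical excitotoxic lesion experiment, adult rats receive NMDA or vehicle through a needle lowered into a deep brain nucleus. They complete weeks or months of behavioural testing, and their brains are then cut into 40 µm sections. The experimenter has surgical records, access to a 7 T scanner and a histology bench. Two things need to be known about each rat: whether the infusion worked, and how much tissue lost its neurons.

Start from what produces each signal. NMDA rapidly causes oedema, and excess water appears bright on T2-weighted images. At 7 T, this region is clear and largest at one hour, while vehicle produces almost none. Therefore, scan at one hour, multiply summed bright areas by slice spacing, and read little or no signal as probable failure.

Oedema also covers neurons that survive. Thus bright volume = k × lesion volume, where k is roughly five but varies too much between rats to divide out.

Size must therefore come from histology. Glia fill the dead zone, and cresyl violet stains them, so low-magnification tracing finds only about half the lesion. Months later it finds less, probably because gliosis recedes. NeuN labels only neurons, so its absence marks the border we need.

From a random start, trace the NeuN-free zone, including gliosis, on every fourth section. Each represents 4 × 0.04 mm, giving V = summed area × 0.16 mm.

Results differ among laboratories, so test this reasoning and set your cutoff by matching initial scans, including vehicle controls, to histology.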